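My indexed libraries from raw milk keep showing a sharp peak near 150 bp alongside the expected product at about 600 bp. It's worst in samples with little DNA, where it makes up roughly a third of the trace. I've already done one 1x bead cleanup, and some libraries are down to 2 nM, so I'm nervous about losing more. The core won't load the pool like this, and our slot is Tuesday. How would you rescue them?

I'd pool the libraries first, then clean the pool with 0.7x beads. The peak is almost certainly primer or adapter dimer, which forms readily when template is scarce and can survive a 1x cleanup. The lower ratio keeps your 600 bp product, and pooling lets you recover it more efficiently and concentrate it. The core is right to object, because short dimers cluster preferentially.

Balance the pool using the molarity of the 600 bp peak alone, since total Qubit readings would shortchange the worst samples. Use only half of each library so you have a second attempt. If the weakest can't supply their share, accept fewer reads from them, and add blanks at a fixed volume.

Measure the pool volume carefully and add well mixed, room temperature beads, 70 µl per 100 µl. Bind for five to ten minutes, wash twice with fresh 80% ethanol and dry only until the shine goes. Elute in 25 to 30 µl of 10 mM Tris, pH 8.5, using low-bind tubes. Keep the supernatant until you've confirmed recovery, as adding more beads will retrieve anything left behind.

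Rerun the trace, and repeat at 0.7x to 0.8x if the peak remains. With this much dimer, two rounds wouldn't be surprising, so allow for losing 20 to 30% of the product each time. Ask the core now for its limits, but aim for under about 0.5 to 1% dimer and 20 µl at 4 nM. Judge dimer by molarity, since a third by mass is about two thirds of the molecules.

If it survives two rounds, ask for Pippin size selection, or cut the band from a 2% gel under blue light, accepting a lower yield. If the clean pool is too dilute, concentrate it with beads. As a last resort, give it four to six cycles with P5/P7 primers and clean again, but only once the dimer is gone. Try to get the final trace to the core by Monday morning.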